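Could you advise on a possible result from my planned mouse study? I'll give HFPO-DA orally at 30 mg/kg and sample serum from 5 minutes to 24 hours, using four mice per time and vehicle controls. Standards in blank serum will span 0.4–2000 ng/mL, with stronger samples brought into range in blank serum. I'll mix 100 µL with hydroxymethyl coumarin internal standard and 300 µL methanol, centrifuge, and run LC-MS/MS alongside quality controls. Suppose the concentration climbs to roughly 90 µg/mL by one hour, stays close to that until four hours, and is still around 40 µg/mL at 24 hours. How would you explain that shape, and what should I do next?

Your peak of 90 µg/mL is 45 times the top standard, so the whole plateau rests on samples diluted roughly fifty- to a hundredfold. A flat top could be artificial if the response were saturating or dilution changed the matrix. But you dilute in blank serum and read within the calibrated range, so the instrument sees samples that are essentially the same as your standards. The 40 and 90 µg/mL samples also need similar dilutions, so any modest bias would scale them together and leave the shape intact.

I would read the curve as rapid absorption followed by slow elimination. Most uptake occurs within the first hour, and the fall from 90 to 40 µg/mL between 4 and 24 hours implies a half-life of roughly 17 hours. At that rate you would lose only about 11% between one and four hours, which a little continuing absorption or ordinary scatter among four mice would hide. The plateau needs no special mechanism. The height is also reasonable, since dose divided by peak concentration gives an apparent distribution volume of roughly 0.3 L/kg, fitting a metabolically resistant, albumin-bound anion that stays largely outside cells.

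Next, extend sampling to 48, 72 and 96 hours, because 24 hours covers little more than one half-life and leaves much of the area under the curve extrapolated. Those points will give you a sound terminal half-life and apparent clearance.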